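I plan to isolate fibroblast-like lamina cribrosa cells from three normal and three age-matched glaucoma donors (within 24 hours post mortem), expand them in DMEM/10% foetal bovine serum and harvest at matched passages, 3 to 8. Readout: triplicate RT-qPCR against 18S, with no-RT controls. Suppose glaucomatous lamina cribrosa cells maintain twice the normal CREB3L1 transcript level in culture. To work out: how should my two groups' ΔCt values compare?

Your ΔCt is the CREB3L1 Ct minus the 18S Ct, so differences in RNA input cancel provided 18S represents the same share of RNA in both groups. Could glaucoma itself shift that reference? To erase a twofold difference, 18S would also have to double on the same basis. That is unlikely in one cell type grown in the same medium at matched passages, particularly if you harvest at similar confluence.

The other thing that might not cancel is the sheer abundance of 18S. If it crosses threshold so early that baseline fitting suffers, it will track input poorly. A dilution series checks this along with efficiency, and you will need random primers in the reverse transcription. Ordinary efficiency differences matter little here, since a doubling at 90 percent efficiency shifts Ct by about 1.08 cycles instead of one.

You should expect the glaucoma group's mean ΔCt to be about one cycle lower than the normal group's. For example, a normal ΔCt of 15 would become about 14, giving a ΔΔCt of −1 and a relative expression of 2. Individual donors will scatter around those means and may overlap.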